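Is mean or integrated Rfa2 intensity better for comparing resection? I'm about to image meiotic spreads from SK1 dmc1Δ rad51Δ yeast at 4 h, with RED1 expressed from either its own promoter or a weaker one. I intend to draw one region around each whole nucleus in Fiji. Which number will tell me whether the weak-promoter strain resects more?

Neither will. Both include large Rfa2 clumps in DAPI-poor areas, which get commoner in your background as Red1 falls. Even resection-defective rad50S cells often have them. Add a matched rad50S strain, and count clump-bearing nuclei among 100 or more Zip1-positive nuclei per strain, keeping foci and tracks as a separate score. Then probe a Southern blot for CCT6 and calculate the share of each lane above the parental band, less the share at 0 h. Measure break levels too, and compare resection using those DNA measurements.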